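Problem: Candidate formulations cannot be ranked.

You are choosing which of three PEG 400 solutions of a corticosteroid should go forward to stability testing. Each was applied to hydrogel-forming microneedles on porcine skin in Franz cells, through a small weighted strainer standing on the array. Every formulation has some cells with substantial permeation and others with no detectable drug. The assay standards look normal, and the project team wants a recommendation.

Likely cause: Some arrays came out beneath the loose strainer before swelling. The hydrogel takes its water from skin, hardly swelling in PEG 400, so lifted needles deliver nothing. Your ranking may merely reflect which arrays stayed put.

Check: A skin imprint, unswollen needles and a blank receiver together indicate failed retention. They do not count against the formulation.

Remedy: Repeat all three candidates with the restraint clamped into the cell. Mount the skin below a 0.5 mm steel spacer ring to give the array swelling room. Insert the array inside the ring, pressing for 30 seconds against dental wax. Lay a rigid open steel grid across both, seat the donor on it and clamp the stack to the receiver. Add about 1 mL of formulation last, and seal.

Verify: Rank the candidates once dismantling shows swollen, embedded needles and methylene blue reveals complete hole patterns. Failure rates for this assembly are not established, so inspect every cell and try the spacer with your backing first.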